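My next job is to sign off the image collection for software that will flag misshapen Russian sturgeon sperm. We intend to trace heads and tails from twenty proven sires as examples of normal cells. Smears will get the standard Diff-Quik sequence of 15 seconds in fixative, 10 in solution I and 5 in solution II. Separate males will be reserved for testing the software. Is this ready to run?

The obvious fear is testing on the same animals used for training, but the reserved males take care of that. What bothers me more is that a routine from other species will supply our definition of the right shape. If processing deforms specimens, a reference collection records the deformity. Testing against more specimens processed that way won't expose it, because they carry the same error.

Our normal examples would have oversized heads and invisible tails. The software could pass its test while learning the wrong outline, then reject undistorted cells from another laboratory. I can't approve that.

Could I just alter the clock? In Russian sturgeon, Diff-Quik swells heads even after fixation, and nobody knows why. Cutting to five seconds per solution avoids this but leaves almost no tail to trace, while a minute swells heads badly for only a faint tail. No tested timing gets both right, and plain eosin offers the same bad bargain.

I'll rewrite the sheet for Spermac, which displays head and tail at sizes close to the electron microscopy figures. Smears will have 5 minutes in fixative and 15 minutes drying at 37 °C, followed by 1 minute each in A, B and C, with a tap-water wash after each and a final air-dry. Tracing can start once the first few slides show slender heads about 8 µm long, acrosome included, and tails of roughly 54 µm, midpiece included.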